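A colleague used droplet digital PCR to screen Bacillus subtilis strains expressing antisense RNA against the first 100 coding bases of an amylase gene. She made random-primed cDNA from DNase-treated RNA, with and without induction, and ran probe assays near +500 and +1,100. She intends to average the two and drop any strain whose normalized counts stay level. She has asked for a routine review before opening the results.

RNA downstream of an antisense binding site can outlast destruction of the site itself. A droplet containing cDNA from such a remnant scores positive just as one from intact message does. Both assays could thus stay level in a silenced strain, however precise the counting.

Before rejecting anything, she should rerun the cDNA with an amplicon crossing the end of the targeted stretch, from about +25 to +170. That product demands continuity through most of the site. Its reverse primer has no match in the antisense or plasmid, which a fully internal assay would count.

For each assay, she should divide target concentration by reference concentration, then divide induced by uninduced, without averaging positions. A fall in the crossing assay alone indicates local loss.

She should validate it against chromosome-free plasmid, induced empty-vector cells, and an equal mixture of the two RNAs, which should give their mean count. If all positions hold steady, she should confirm antisense expression and measure amylase activity.

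Reports of this behavior are few and inconsistent, so the comparison also tests whether it applies in Bacillus.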